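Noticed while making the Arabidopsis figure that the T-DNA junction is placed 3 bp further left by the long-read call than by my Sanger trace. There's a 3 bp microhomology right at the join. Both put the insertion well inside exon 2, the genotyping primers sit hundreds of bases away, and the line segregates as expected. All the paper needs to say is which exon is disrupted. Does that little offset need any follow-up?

No, it needs no follow-up. A 3 bp microhomology means those bases could have come from either the plant DNA or the T-DNA, so both coordinates describe the same junction sequence. The long-read caller has assigned them to one side and your Sanger alignment to the other, and more sequencing could not decide between them.

For the paper, you can simply write, "The T-DNA is inserted in exon 2, as confirmed by long-read and Sanger sequencing." If the figure shows a coordinate, use the leftmost position, which is the usual VCF convention, and mention the microhomology in the legend. If it shows the junction bases, box the three shared ones. Otherwise, a triangle over exon 2 is all you need.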